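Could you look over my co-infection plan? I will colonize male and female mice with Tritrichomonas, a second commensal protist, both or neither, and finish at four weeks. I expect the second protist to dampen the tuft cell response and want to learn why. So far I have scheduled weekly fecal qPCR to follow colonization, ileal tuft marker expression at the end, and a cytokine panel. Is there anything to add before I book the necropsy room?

Add cecal contents from every mouse, since you cannot recover them afterward. Fecal qPCR confirms colonization and catches a collapse, but it can miss a cecal decline that goes with lower tuft marker expression. You might then credit cytokines for a shortage of protists.

1. Freeze matched cecal contents, feces and distal ileum.
2. Lyse about 150 mg of contents or feces by bead-beating before and after a five-minute incubation at 95°C.
3. Quantify both protists' ribosomal DNA with purified amplicon standards, reporting copies per gram.
4. Plot Pou2f3 and Sucnr1 against each sample type, and fit expression to cecal burden, group and sex.
5. Verify tuft numbers on DCLK1-stained rolls, by sex.

Pursue suppression or metabolic change chiefly if the groups still differ at similar cecal burdens. Skip the shortcuts, because luminal ileal qPCR is undependable and cecal succinate need not fall when the response does. Should lower burden and lower expression coincide, describe an association. The supporting evidence is narrow, and microbiota effects remain possible.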